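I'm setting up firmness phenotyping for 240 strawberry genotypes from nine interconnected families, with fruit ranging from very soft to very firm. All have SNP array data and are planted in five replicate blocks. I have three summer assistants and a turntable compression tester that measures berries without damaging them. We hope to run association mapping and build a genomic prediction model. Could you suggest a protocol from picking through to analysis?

Make hand scores of skin and flesh your two primary traits, and keep the tester secondary. Its continuous readings look more rigorous, yet they can give lower heritability and poorer predictions, and can miss associations that trained assessors find. The reason is unproven, but compression may merge skin, flesh, size and turgor, and some loci affect skin and flesh in opposite directions.

1. Train all three assistants together on shared fruit. Use a thumb rub for skin, from 1 (very fragile) to 9 (very strong), and a gentle squeeze for flesh, from 1 (very soft) to 9 (very firm).

2. Pick three ripe primary or secondary berries per plot in every block, and assess them that day.

3. Run them through the tester first, because handling softens them. Then log both scores, the assessor and the picking date for each berry.

4. For each trait, fit score = genotype + picking date + assessor + error, with genotype fixed and date and assessor random. Use likelihood ratio tests on the random terms and on block, whose effect date may absorb. Adjust the tester readings likewise. Take the adjusted genotype means, weighted by replication, into mapping and prediction.

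5. Calculate H² = Vg/(Vg + Ve/r) for all three measurements, where Vg is genotypic variance, Ve is residual variance and r is the number of replicates. Refit with genotype random to obtain Vg.

6. Train the genomic model on 80% of genotypes and correlate its predictions with the means of the other 20%. Average over about 100 random splits.

7. Retire hand scoring only if the tester equals or beats it in both comparisons. A positive correlation between the methods is insufficient.

8. If many loci contribute, select on genomic predictions in preference to single markers.

The evidence behind this advice is narrow, so your own comparison matters. More berries or steadier fruit temperature might improve the tester, and hand scores may lose resolution once your material becomes uniformly firm.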